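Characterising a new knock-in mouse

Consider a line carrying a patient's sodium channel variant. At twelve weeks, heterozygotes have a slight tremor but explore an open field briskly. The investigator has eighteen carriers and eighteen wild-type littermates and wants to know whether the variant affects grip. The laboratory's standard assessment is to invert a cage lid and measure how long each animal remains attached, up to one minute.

Watch how the first few animals stay attached. Healthy mice usually roam the lid. Impaired ones, even those lively on the floor, may park themselves, hook their hind paws and wind their tails around the bars. Both earn full marks, and adding animals will not separate them. Film the paws and tail, and score these holds along with time in motion.

If the genotypes use different tactics, or most mice last the minute, move to a rod too narrow to walk on. Mount a metal one, 3 mm by about 90 cm, between posts roughly 60 cm above a cushion. Let the mouse grip, release it, and time three trials of at most 60 seconds. Capable mice lift their hindquarters and inch along, whereas impaired mice tend to dangle. Record this, and credit reaching a post as success.

Analyse each trial with Welch's test, or censor successes when frequent. The compensation has been described only qualitatively in one line, so verify it in your footage and check that practised controls cope. The rod measures coordination and trunk control alongside force.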